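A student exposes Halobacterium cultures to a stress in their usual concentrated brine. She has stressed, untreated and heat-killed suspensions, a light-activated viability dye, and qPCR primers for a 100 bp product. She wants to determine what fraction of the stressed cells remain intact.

**What would a rushed measurement get wrong?** It would overstate survival. Salt weakens propidium monoazide, the S-layer apparently restricts its entry, and short targets often escape blocking.

**What should she change?** Before adding dye, she should give cells 10 minutes with 5 mM EDTA in 2 M NaCl, 25 mM KCl and 15% sucrose. This disaggregates the S-layer while sparing live cells. She should also amplify about 580 bp.

**Would either change suffice?** No. Expect killed controls to shift about 6 cycles without EDTA, 3 with the short target, and over 10 with both changes. Live controls should barely shift.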